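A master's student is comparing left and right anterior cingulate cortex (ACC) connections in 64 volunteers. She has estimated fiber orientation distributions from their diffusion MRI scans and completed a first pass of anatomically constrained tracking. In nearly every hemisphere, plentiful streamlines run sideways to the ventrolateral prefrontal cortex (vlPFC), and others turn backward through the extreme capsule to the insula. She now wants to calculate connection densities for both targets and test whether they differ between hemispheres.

**Question 1. Under what conditions would this kind of analysis need a correction before tracking?**

It would need one if lateral streamlines were scarce and the orientation distributions along their route pointed mainly from front to back. Fibers leaving the ACC for the insula and vlPFC cross the cingulum, forceps minor and anterior thalamic radiation, which can overwhelm their signal and carry streamlines off course. Dividing each direction's amplitude by its standard deviation across participants, within that crossing region, can then recover the routes. This favors weak but consistent orientations, although it has not been tested with multi-tissue deconvolution.

**Question 2. Does this student need that correction, and which observation settles it?**

She does not. Her first pass already shows both pathways in nearly every hemisphere, following the course known from macaque tracing. The large bundles are therefore not preventing streamlines from crossing in her data. Reweighting would alter her densities and add assumptions about alignment between participants, with no missing pathway to recover. She should keep the original distributions.

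**Question 3. How should she finish the analysis?**

She should first check tissue segmentation and confirm that seeds and targets are defined by the same rules on both sides. Next, she should run anatomically constrained probabilistic tracking with identical settings for all hemispheres. She should count the streamlines reaching each target and normalize consistently, for example by the number of seeds launched, so that a larger seed region does not masquerade as a stronger connection.

She should also inspect trajectories with deterministic tracking, because probabilistic streamlines often stop early in the gray matter beside the narrow extreme capsule. Finally, she should compare left with right within each volunteer using a paired test, allowing for having examined two targets. Her report should give the tracking settings and describe any asymmetry as a difference in streamline density.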